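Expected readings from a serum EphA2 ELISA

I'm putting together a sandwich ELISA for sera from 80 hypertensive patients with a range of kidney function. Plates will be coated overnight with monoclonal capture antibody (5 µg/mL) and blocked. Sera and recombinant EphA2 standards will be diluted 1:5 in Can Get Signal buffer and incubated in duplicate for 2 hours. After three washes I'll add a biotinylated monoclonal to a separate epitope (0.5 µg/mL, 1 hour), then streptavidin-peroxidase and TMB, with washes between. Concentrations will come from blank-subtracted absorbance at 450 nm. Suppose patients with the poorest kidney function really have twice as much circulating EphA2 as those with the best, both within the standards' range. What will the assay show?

Let's follow an EphA2 molecule, which in serum is probably mostly a shed extracellular fragment. We dilute it fivefold into a mild buffer, and it spends two hours meeting immobilised antibody. Once caught, it sits through washes, picks up the second antibody and is counted through peroxidase activity. It only needs to keep two epitopes intact, and these conditions should allow that.

What does it experience that the recombinant standard doesn't? It is surrounded by 20% serum, so other proteins could slow capture, or an ephrin could cover an epitope. If we recover, say, 70% in every serum, our absolute concentrations are low but the twofold ratio survives. To erase that ratio, recovery would have to halve specifically in the patients with poor kidney function. Retained solutes are unlikely to do that: even 30 mM urea becomes 6 mM in the well, far below the molar concentrations that disrupt antibody binding. Dilution also weakens competition from soluble partners, and we wash the serum away before adding the biotinylated antibody and enzyme.

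Could we get signal without our molecule being there? Heterophilic antibodies or rheumatoid factor can bridge two monoclonals. That might give us a few high outliers, but we have no particular reason to expect it to track kidney function strongly enough to reshape the comparison. Spike recovery and serial dilution in sera from both ends of the range would show how far we can trust the absolute values.

So we should expect higher absorbance in the patients with the poorest kidney function, and concentrations roughly twice those of the best group when read from the standard curve. The absorbance itself need not double, because the curve may bend. Since standards and sera both receive the same 1:5 dilution, we need no further fivefold correction if we plot the standards at their original concentrations.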